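A cleanup can carry off whichever part of the target is attached to something heavy. I've been reading about serum, where precipitating proteins with acetonitrile gives weaker metabolite signals unless acid goes in first. Metabolites bound to protein probably leave in the pellet. What I take from this is that "soluble" means only whatever a given procedure leaves behind.

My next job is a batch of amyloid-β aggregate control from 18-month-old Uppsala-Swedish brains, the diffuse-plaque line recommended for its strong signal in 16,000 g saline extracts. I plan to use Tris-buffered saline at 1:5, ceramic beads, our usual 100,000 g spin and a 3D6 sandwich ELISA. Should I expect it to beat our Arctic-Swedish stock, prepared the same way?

My spin acts like the precipitation, and peptide in large particles is like the bound metabolites. The recommendation concerns a gentler separation, so I could discard exactly what earned it. Unlike the serum chemist, I can't free my target with acid without risking the aggregates.

I should expect it to lose. This line aggregates rapidly and has less total amyloid-β and fewer small oligomers. Its lead at 16,000 g probably comes from loose plaque dispersed by homogenisation, and at 100,000 g it ranks below the dense-plaque lines. If I keep our spin, I'll stay with Arctic-Swedish. If any aggregate will serve, I'll use Uppsala-Swedish, stop after an hour at 16,000 g, and mix the suspension while aliquoting.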